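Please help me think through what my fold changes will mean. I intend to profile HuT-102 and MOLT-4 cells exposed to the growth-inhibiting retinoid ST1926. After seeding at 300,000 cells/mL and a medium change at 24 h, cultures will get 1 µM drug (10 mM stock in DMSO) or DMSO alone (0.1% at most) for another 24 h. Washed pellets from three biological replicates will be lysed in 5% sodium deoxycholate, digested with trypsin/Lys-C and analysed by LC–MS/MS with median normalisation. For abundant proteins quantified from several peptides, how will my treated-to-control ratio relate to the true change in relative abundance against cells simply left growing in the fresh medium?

Your ratio should closely approximate the true change in relative abundance against untreated cells. That would fail if DMSO itself appreciably shifted growth or protein levels. However, diluting 10 mM stock to 1 µM gives only 0.01% DMSO, and even your 0.1% ceiling is well below the roughly 1% at which growth effects usually become evident over 24 h. With matched solvent, any small effect is also shared by both arms.

The vehicle control is therefore a sound stand-in for cells left in fresh medium. For abundant proteins with several peptides, a ratio of 2 means about a doubling relative to the typical protein in that cell line, within replicate error.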